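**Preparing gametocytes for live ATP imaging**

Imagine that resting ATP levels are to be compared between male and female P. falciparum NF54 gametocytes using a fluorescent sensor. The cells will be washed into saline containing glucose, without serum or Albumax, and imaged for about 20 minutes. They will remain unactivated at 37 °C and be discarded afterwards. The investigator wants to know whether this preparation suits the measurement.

Complete serum removal causes trouble when NF54 gametocytes must exflagellate in Albumax-free medium, where the response becomes erratic despite plentiful glucose. Exflagellation assays that vary glucose therefore retain 0.1% human serum during washing and activation.

Here, the cells are never activated, and no part of the measurement depends on gamete release. Resting gametocytes keep their ATP nearly steady over this short period in warm saline with glucose. The ordinary preparation is appropriate: wash without serum, hold the stage at 37 °C and image as planned.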